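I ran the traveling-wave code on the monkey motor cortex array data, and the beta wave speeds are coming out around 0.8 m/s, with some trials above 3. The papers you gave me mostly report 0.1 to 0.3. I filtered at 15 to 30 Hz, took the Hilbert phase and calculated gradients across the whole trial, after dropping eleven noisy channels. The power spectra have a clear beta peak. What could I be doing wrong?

Most likely you're including periods with no traveling wave. Speed is angular frequency divided by the magnitude of the phase gradient, so nearly synchronous moments give enormous values. Beta also comes in bursts, and phase between them means little.

Keep samples with beta amplitude above its median and phase gradient directionality above 0.5, discard filter edges, and report median speed. Plot speed against directionality first. If the extremes cluster at low values, you've probably found the problem.

If speeds stay high, check these in order:

- Averaging gradient vectors before taking their magnitude lets different directions cancel, inflating speed. Calculate speed at each time point.
- Dropped channels must remain gaps at their true positions. Don't fill them with zeros, and check the channel map, since channel order rarely matches the layout.
- A shared reference carrying beta flattens the gradients. Try another reference if available, bearing in mind that common averaging also distorts phase.
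- Check that spatial phase differences are wrapped and the pitch is right, usually 0.4 mm on a Utah array.

To separate code from data, run a synthetic 20 Hz plane wave at 0.2 m/s with the same channels missing. It should give about 0.25 radians per 0.4 mm along its path. If gaps cause trouble, fit a plane to the remaining phases.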